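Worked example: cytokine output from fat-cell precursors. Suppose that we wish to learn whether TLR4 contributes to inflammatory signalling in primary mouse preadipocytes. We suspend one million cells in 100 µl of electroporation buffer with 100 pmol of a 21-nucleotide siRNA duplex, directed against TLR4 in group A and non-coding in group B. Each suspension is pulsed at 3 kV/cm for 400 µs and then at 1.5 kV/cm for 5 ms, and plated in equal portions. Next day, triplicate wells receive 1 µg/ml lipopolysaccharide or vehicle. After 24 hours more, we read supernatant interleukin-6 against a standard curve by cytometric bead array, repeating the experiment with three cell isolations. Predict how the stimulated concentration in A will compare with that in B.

Your preadipocytes should express TLR4 and respond to lipopolysaccharide by activating NF-κB and secreting plenty of interleukin-6, so the question is whether anything in the handling could imitate or conceal the loss of that receptor.

One possibility is that the TLR4 duplex impairs signalling or secretion nonspecifically. It is present at 1 µM in the cuvette, which is ordinary for electroporation, and it is diluted at plating. A 21-nucleotide duplex is too short to trigger the classical long double-stranded RNA shutdown efficiently, and B receives the same RNA load. The strong pulses may kill or stress some cells, but pulses, buffer and plating are also shared. To mimic knockdown, this particular sequence would have to cause substantial cell loss or silence another component of the pathway. That can happen, but nothing here suggests it, and it is much less likely than the intended effect on the main receptor for your stimulus.

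The lipopolysaccharide also deserves a look, because 1 µg/ml is a generous dose and less purified preparations contain lipoproteins that activate TLR2. Together with TLR4 protein remaining a day after transfection, these could sustain some secretion in A. To erase the difference, however, the contaminants would have to drive most of the response, or the remaining receptors would have to support full output throughout the incubation. Since silencing continues while interleukin-6 accumulates, a smaller difference is more plausible than none. The bead array treats both groups alike, provided that the supernatants are diluted into its standard range.

I would therefore expect the stimulated interleukin-6 concentration to be clearly lower in A than in B, though probably still above its vehicle control because knockdown is partial. That result would support a contribution of TLR4 to inflammatory signalling in these cells.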